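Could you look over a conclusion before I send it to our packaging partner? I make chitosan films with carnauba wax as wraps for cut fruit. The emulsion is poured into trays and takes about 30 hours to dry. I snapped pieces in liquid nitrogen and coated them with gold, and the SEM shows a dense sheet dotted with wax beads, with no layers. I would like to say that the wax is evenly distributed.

Hold that claim for one more casting. Fracture SEM mostly records relief, so wax-rich skins can look continuous with the chitosan, and the beads prove only that some wax stayed inside. Dissolve Sudan III in the molten wax, then emulsify and dry as before. View cross-sections by differential interference contrast at about 200×, beside a wax-free film to exclude edge effects. Image both faces by SEM too, since wax can also collect against the tray. Colored bands plus beads mean partial stratification. Claim dispersion only if dye spans the thickness and both surfaces agree.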